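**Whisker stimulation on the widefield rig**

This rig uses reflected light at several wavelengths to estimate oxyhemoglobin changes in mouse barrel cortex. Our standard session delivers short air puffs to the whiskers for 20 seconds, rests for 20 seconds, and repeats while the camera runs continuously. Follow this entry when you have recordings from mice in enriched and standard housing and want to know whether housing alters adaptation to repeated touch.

Keep the frames recorded after the puffs stop. A puff can produce a rise in oxyhemoglobin followed by an undershoot, and successive undershoots add up beneath the plateau. Mice with weaker undershoots will seem to adapt less even when their first peaks and true adaptation are the same. Normalizing to the peak leaves this error intact.

1. Reference each trial to its final 4 prestimulus seconds, confirming that the trace is flat there. Use hemoglobin change, because raw reflectance can reverse the sign.
2. Locate the first peak, plateau and post-train dip with both housing groups pooled, to avoid favoring either. The human fMRI windows are 4–6, 12–20 and 26–30 seconds after onset, but expect the peak and dip to come earlier in mice.
3. Record each mouse's window means as transient, sustained and offset. Test each for a housing effect, along with sustained minus transient. A transient difference warns that overall gain may be involved.
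4. Unless offsets are clearly comparable, compare plateaus again among mice matched on offset. This is the main safeguard, since it compares animals carrying similar undershoot. Supplement it with sustained ~ housing + transient + offset, remembering that adjustment can hide real effects with a common cause.
5. Ask whether a model without adaptation produces the gap. Build an event lasting one second at 1 and three seconds at −0.20. Convolve it with a single-gamma filter, shortening the usual 5-second peak to suit mice, and then with the puff train. Change only the negative amplitude to mimic each group's offset. Small changes matter: using −0.14 raises the net area from 0.40 to 0.58, lifting the plateau by nearly half.
6. Report confidence intervals, because a nonsignificant difference does not establish a match. Altered adaptation gains credibility when the gap remains with comparable transients and offsets.

This approach rests on limited fMRI evidence and a qualitative model. Verify that your traces actually dip, since a positive offset needs another explanation.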